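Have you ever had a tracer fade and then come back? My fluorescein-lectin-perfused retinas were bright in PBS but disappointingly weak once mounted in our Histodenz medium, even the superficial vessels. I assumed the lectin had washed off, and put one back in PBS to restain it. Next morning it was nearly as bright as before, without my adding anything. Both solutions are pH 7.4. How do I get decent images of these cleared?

That recovery strongly suggests the Histodenz medium is reversibly quenching your fluorescein. Histodenz is iohexol, which dims xanthene dyes such as fluorescein, Alexa 488 and rhodamine, more so at higher concentrations. The lectin is still bound, and matching pH and dim surface vessels make acidity or depth effects unlikely.

1. For the retinas you have, wash back into PBS, then step through 50% into 80 to 90% glycerol buffered to about pH 8.5, with an antifade such as 0.5% propyl gallate. Retina is thin enough that this usually reaches all three vascular layers. Mount ganglion cell side towards the coverslip, with a thin spacer.
2. If you need more clearing, test OPTIClear, which uses less iohexol but still dims somewhat: 32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine (all w/v), adjusted to pH 7 to 8 with HCl.
3. For future perfusions, use the same lectin conjugated to Alexa 647 or DyLight 649. These non-xanthene dyes are a good bet in Histodenz, but compare one piece before and after mounting.
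4. If these particular retinas must go into your current medium, permeabilise and stain with a far-red anti-fluorescein antibody, which preserves your perfusion readout. Restaining with lectin would also label unperfused vessels.

I'd try the glycerol first, on one petal of a flat mount. Find your focus at low power in an area you don't need, because fluorescein bleaches quickly and that loss won't come back.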